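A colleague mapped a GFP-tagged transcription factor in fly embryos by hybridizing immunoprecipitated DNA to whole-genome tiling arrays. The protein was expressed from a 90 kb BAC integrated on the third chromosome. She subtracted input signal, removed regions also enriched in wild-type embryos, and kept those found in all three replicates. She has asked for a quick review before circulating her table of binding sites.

Before circulating it, set aside every region within the BAC's full source coordinates, flanking genes included. Transgene DNA hybridizes to that interval's probes, and extra copies can magnify whatever background survives subtraction. Wild-type embryos lack those copies and every replicate has them, so neither filter protects you. Such calls could make up a quarter of a short list, although evidence is thin, so count yours. Derive the factor's motif from the remaining regions, then restore calls individually, only on independent support such as a strong, uncommon match near a distinct summit.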